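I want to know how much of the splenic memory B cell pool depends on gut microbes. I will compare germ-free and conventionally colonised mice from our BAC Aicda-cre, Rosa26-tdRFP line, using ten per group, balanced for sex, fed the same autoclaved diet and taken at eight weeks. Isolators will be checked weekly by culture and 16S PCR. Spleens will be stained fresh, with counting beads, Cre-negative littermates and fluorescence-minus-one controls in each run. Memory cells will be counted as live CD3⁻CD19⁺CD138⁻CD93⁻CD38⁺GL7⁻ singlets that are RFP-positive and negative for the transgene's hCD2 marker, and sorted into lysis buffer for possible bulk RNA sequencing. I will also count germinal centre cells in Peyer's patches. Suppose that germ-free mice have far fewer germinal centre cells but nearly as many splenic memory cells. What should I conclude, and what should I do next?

RFP tells me that a cell or its ancestor once made enough Cre to recombine the reporter, which need not have happened during an immune response. Naive follicular and marginal zone cells, along with many B-1 cells, pass the rest of my gate, so the definition of memory rests almost entirely on that label.

A spleen holds roughly 40 million B cells. If brief Aicda or transgene activity during development marked only 0.5% of them, I would count 200,000 cells, plausibly as many as the true memory pool of an unimmunised eight-week-old mouse. Results differ between labs on how much marking occurs during development, and I do not know the rate in our line, but such labelling could be similar in both groups. On that background, a fall in real memory from 50,000 to 10,000 would lower my total by only 16%, which ten mice per group could easily miss.

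Excluding hCD2 and CD93 removes cells currently expressing the transgene or still immature, but keeps those marked earlier. Cre-negative littermates and fluorescence-minus-one controls cannot reveal the problem, because the fluorescence is real. Contamination is a weaker explanation, given weekly testing and the loss of Peyer's patch germinal centres, and bead counts rule out a mere shift in proportions. True memory against food, self antigens or dead microbes in the diet remains possible, but would give the same totals.

I would therefore conclude only that the number of RFP-marked splenic B cells depends little on live microbes. Next I would use the existing lysates for heavy-chain repertoire sequencing with molecular barcodes, in place of bulk expression profiling, and compare isotypes and somatic mutation mouse by mouse. Similar switched, mutated fractions would support memory that forms without colonisation, while their selective loss would reveal dependence hidden by the total. If both pools are mostly unmutated IgM and IgD, I will not have shown that the cells I counted are memory at all.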